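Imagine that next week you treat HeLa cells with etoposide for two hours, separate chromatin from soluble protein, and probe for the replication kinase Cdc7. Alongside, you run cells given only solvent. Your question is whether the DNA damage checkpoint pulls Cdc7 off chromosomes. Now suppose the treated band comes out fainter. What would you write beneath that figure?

Before writing "checkpoint," consider Xenopus egg extract. There, 300 µM etoposide supplied with sperm leaves nuclei small and chromatin short of Cdc7, and silencing the checkpoint doesn't bring Cdc7 back. Labs disagree on this, so extract workers compare dosing at 0 and 30 minutes.

The effect isn't established in cells, but if it carries over, your caption would name the wrong cause. So treat your cells with and without a checkpoint inhibitor, confirm that signaling is blocked, and blot again. Credit the checkpoint only with the loss that inhibition reverses.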